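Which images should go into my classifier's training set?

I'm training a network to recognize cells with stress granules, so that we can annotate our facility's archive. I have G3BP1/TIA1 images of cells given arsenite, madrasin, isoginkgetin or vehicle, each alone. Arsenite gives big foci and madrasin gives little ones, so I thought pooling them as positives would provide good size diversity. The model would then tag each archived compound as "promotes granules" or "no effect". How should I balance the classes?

Bright foci arise whenever G3BP1 and TIA1 concentrate, whether around stalled translation initiation complexes or in some other assembly. Madrasin foci lack eIF3b, eIF4B and RPS6 and survive cycloheximide and ISRIB, so pooling would train the wrong label into your model.

Fix the labels before balancing them. Keep arsenite as the positive class and put madrasin and untested foci under "stress-like". Relabel a treatment only after weighing those three co-stains, cycloheximide (100 μg/ml, 30 min), ISRIB pretreatment (5 μM, 3 h) and eIF2α phosphorylation against arsenite controls. From your two channels alone, the output should read "G3BP1/TIA1 puncta detected".

Drop the "no effect" tag too. Isoginkgetin can resemble vehicle at rest while almost eliminating the ability to assemble granules. To label suppressors, request images of compound and vehicle, each with and without 0.25 mM arsenite for the final 30 minutes, and compare positive fractions and granule areas. Mark compounds without such images "suppression untested". These behaviors are documented in very few lines, so verify them in those your archive contains.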